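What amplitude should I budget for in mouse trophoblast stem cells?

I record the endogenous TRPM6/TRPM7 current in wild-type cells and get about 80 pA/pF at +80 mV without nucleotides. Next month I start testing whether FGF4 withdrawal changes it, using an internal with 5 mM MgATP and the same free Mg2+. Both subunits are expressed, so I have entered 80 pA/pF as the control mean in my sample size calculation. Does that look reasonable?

Best answer: Budget for about 25 pA/pF. Keeping 80 assumes the MgATP insensitivity reported for overexpressed heteromers. In your cells, TRPM6 gives only twofold protection, with an IC50 near 3.2 mM versus 1.5 mM without it. Use I = I0 / (1 + ([MgATP]/3.2)^1.8), where I0 is your nucleotide-free amplitude and MgATP is in mM. About 30% survives at 5 mM, whereas 2 mM should leave around 55 pA/pF. These are estimates from a fitted curve, so pilot your chosen internal alongside the nucleotide-free one, then calculate cell numbers from its amplitude and variance.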